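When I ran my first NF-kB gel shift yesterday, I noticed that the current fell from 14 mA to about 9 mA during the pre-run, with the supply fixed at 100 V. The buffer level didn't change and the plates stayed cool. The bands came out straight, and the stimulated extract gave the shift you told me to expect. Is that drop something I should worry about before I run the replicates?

No, that drop is normal, so go ahead with the replicates. During the pre-run, mobile ions left from polymerisation, mainly from the ammonium persulfate, migrate out of the gel. Its resistance rises, so at a fixed 100 V the current falls and then levels off. Clearing those leftovers is part of the reason for pre-running, and cool plates, straight bands and the expected shift all say the gel behaved properly.

To keep the replicates comparable:

- Use the same gel recipe and buffer stock, and give each gel a similar time to polymerise.
- Pre-run at 100 V for as long as you did yesterday. The usual 30 to 60 minutes is enough for the current to settle.
- Flush the wells just before loading, which helps keep the bands sharp.
- Keep the protein amount and binding time constant, and use a fresh aliquot of extract, since repeated thawing costs binding activity.

Jot down the starting and final currents as a reference, but expect them to vary by a few mA. Two gels on one supply will draw about twice as much. I'd only stop to investigate if the current fell close to zero, which usually means a leaking upper chamber or poor contact, or ran much higher with warm plates, which suggests the buffer is too concentrated.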